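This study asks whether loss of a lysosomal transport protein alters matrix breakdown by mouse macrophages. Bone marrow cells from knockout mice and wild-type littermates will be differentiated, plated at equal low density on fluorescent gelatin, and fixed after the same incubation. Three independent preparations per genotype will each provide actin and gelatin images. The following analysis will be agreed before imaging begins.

**Outcomes.** A blinded scorer will classify dark spots against a filled actin mask. We will report the percentage of cells with underlying spots, underlying spots per degrading cell, and outside spots ÷ (field area − mask area). Each preparation is one replicate.

**Rationale.** Protease exported on vesicles can digest gelatin far from a macrophage, and a transport defect could affect this much more than digestion underneath it. Under-cell scoring would miss that effect, and a combined total would understate it. Whether macrophages behave this way is uncertain, so both compartments will be reported.

**Quality control.** Coverslips incubated without cells will define background, since gaps between cells may be truly degraded. Crowded cultures will be repeated. Merged spots will be measured as area within each compartment.

**Interpretation.** Both genotypes will be tracked live on identical gelatin. If the genotype with more distant spots is no faster, greater travel will be considered unlikely, although more active cells could still leave more footprints. Attribution to secretion will require protease in conditioned medium and vesicles, and fewer distant spots after its depletion.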